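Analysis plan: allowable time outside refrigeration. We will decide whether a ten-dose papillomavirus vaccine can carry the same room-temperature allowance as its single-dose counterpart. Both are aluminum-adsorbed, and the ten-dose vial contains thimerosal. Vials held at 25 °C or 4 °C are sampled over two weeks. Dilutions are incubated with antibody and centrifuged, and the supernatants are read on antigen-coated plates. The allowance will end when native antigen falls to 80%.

Each presentation will be calibrated against its own 4 °C vials, assayed alongside. Thimerosal reaching the plate can suppress maximum absorbance and change slope, so single-dose calibration could inflate the ten-dose allowance, even after day-zero normalization.

Logistic plateaus and slope will be fixed from the corresponding refrigerated curve. Retention, calculated from midpoint concentrations as 100 × refrigerated EC50/warmed EC50, will then be modeled against time to locate the 80% crossing. Because this approach is unverified for our antigen, we will first compare unstressed curves and require 80–120% recovery of known dilutions.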